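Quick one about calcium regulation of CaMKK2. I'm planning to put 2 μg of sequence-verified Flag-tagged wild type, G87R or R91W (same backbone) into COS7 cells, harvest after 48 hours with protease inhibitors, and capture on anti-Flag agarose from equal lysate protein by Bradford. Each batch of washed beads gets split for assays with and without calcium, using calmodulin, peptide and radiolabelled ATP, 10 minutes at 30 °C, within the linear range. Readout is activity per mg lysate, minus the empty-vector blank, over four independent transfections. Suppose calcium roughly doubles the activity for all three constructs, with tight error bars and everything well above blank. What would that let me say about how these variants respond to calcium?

Each kinase spends two days being made and phosphorylated in COS7 cells, then goes through lysis, capture and washing before its beads are divided. A variant could accumulate or be captured less well than wild type, and equal Bradford protein would not correct for that. However, both halves of a split carry the same preparation, so kinase amount cancels in the ratio of activity with and without calcium. Even a severalfold expression difference would leave that ratio intact, given that you are in the linear range and well above blank.

During lysis and capture, the kinase also meets phosphatases, which protease inhibitors won't stop. Phosphorylation of its N-terminal regulatory region restrains calcium-independent activity, so losing those phosphates could raise the baseline and shrink the fold stimulation. Trace calcium in the calcium-free tube could do likewise if it has no EGTA. Neither would create a calcium response, though, and a reproducible doubling shows that the enzyme reaches the assay still regulatable. These effects could alter the exact ratio or hide a phosphorylation-dependent difference, so phosphatase inhibitors and EGTA are sensible, but they don't undermine the response you see.

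You could say that G87R and R91W both retain Ca²⁺/calmodulin stimulation, at about twofold and similar to wild type under these assay conditions. Report the paired ratio from each transfection, with a confidence interval for each variant relative to wild type to show how large a difference you can exclude. Keep the claim to the size of the response at the concentrations tested: calcium sensitivity would need a titration, and activity persisting after calcium removal would need its own assay. You would only need to quantify Flag-tagged kinase on the beads if you also wanted to compare activity per molecule.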